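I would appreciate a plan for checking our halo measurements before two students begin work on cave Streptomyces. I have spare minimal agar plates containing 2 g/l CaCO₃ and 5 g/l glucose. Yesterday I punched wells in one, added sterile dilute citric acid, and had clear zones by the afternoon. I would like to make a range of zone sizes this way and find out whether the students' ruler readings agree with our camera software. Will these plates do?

Use the plates you have, and run an ordinary acid dilution series with independent readings.

Glucose matters when living cave Streptomyces have to produce the halo. On minimal agar it can suppress their clearing, which is why isolates are screened on sugar-free plates paired with glucose plates. Your zones come from sterile acid delivered by pipette. There are no cells to respond to the sugar, and glucose will not stop citric acid from dissolving carbonate.

1. Select plates from one batch with even cloudiness and similar agar depth. Both depth and carbonate distribution affect the size of a zone.
2. Prepare a few twofold dilutions, starting from the acid solution that worked yesterday. Include sterile water as a blank.
3. Cut wells with a single borer, far enough apart that zones will not merge. Add the same volume to each without overflowing, and put every dilution on at least three plates.
4. Leave the plates covered and level at one temperature for the interval you used before. Confirm that the water wells show no clearing.
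5. Agree on what counts as the zone edge and whether the diameter includes the well. Give each well a code.
6. Photograph each plate with a scale at the height of the agar. Have both students immediately measure two perpendicular diameters per zone, without seeing each other's figures. Timing matters most here, because a zone that is still spreading will create a false disagreement.
7. For each zone, subtract the software diameter from each student's mean diameter. Plot that difference against the average of the two values. The mean difference shows bias, and the scatter shows how closely individual readings agree.

Decide beforehand how much disagreement you can accept. If the readings exceed it, check the image scale, lighting and edge definition, then repeat with more plates from the same batch.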